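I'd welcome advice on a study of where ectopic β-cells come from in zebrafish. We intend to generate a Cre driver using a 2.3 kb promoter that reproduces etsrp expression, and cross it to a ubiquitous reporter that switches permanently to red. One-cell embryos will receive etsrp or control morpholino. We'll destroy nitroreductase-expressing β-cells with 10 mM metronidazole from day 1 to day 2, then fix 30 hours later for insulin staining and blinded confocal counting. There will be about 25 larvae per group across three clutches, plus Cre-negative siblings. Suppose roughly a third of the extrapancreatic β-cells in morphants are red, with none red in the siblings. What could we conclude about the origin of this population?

If this experiment misled you, one place to look would be incomplete recombination, which Cre-negative siblings cannot reveal. It is quite likely with a new driver, but it makes true descendants look unlabelled and cannot create red cells. It would undermine a negative result, whereas your result is positive. Labelling of endothelium in control-morpholino larvae would give a rough idea of efficiency.

A false positive would require Cre activity outside the intended lineage, for instance in endoderm or in β-cells themselves after knockdown. The siblings exclude reporter leak and stray red fluorescence, but not this. It would have to be substantial to label a third of the population, which seems unlikely for a promoter that reproduces etsrp expression. You can check in the same morphants that pancreatic β-cells and gut epithelium are essentially unlabelled.

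You could reasonably conclude that a substantial share of the ectopic β-cells in morphants, roughly a third at minimum, descend from cells that activated the etsrp promoter, supporting an origin in vascular or blood-forming mesoderm. The other two thirds remain unassigned, since they could be unrecombined members of that lineage or have another source. The label also doesn't show that the cells were ever differentiated endothelium.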